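Dear colleague,

An antibody to MYO7A is supposed to let us count surviving hair cells in inner ear cultures. High doses of cisplatin almost abolish that protein, probably by halting its manufacture, so cells still sitting there are declared missing. Counting their actin bundles and nuclei works better.

Likewise, a phosphorylation stain misses some synuclein deposits in mouse brain, often those in dying cells. Nobody knows why, but insisting on the stain conceals deaths. In each case, absence of a label gets mistaken for absence of the thing.

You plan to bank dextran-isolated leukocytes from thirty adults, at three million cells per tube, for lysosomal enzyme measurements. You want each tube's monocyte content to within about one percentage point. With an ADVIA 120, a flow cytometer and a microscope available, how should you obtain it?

You must name cells after putting them through a preparation, and a label that they can shed will fail in those that react most. Your equivalent of those two stains would be the ADVIA's peroxidase reaction. However gently you work, neutrophils release myeloperoxidase, and the instrument calls some of them monocytes, exaggerating the very fraction you want.

Use its unaffected nuclear (baso) channel only for the total, dividing three million by that concentration to get your volume. Shape is less helpful to you than in the ear, because a 400-cell slide estimates 6% monocytes only to about ±2.3 points. Measure composition by flow cytometry with lineage markers, collecting at least 10,000 leukocytes.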